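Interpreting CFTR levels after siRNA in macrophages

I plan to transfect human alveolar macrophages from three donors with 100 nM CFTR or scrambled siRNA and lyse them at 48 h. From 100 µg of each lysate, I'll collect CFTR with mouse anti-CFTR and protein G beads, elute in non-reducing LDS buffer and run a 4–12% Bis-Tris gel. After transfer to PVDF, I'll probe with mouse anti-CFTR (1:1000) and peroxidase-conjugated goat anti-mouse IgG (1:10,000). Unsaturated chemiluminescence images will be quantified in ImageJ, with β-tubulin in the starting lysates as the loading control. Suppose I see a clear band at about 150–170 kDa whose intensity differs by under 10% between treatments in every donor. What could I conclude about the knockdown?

The mouse antibody used for capture will come off the protein G beads along with any CFTR. Without reducing agent, its heavy and light chains stay joined, so it runs as intact IgG at roughly 150 kDa, overlapping immature and mature CFTR. Your anti-mouse secondary will detect it directly.

Each sample receives the same amount of antibody, probably micrograms, whereas macrophages contain very little CFTR. A clear, nearly constant band is therefore just what you would expect whether or not the siRNA worked. Tubulin only confirms equal input.

To check, run an antibody-and-beads sample without lysate, and probe a duplicate blot with secondary alone. Then detect CFTR with a rabbit primary and a cross-adsorbed anti-rabbit secondary, or elute under reducing conditions, warming to 37 °C, so that the IgG moves to about 50 and 25 kDa. RT-qPCR would give an independent measure of silencing.

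From the present blot you could conclude nothing about the knockdown, because the band is probably mostly your capture antibody.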